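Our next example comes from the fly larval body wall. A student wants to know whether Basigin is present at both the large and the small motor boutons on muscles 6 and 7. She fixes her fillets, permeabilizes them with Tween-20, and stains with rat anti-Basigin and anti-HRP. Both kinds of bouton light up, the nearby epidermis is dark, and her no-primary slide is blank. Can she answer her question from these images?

The usual approach is to fix and then stain, and its flaw with this antibody is that epidermal Basigin can go undetected even beside brilliant junctions. For a question about the epidermis, you would give live fillets 15 minutes in primary before fixing. But look at what she is scoring. These are neuromuscular junctions, where Basigin stains well after fixation, and she already uses the recommended detergent. So yes, she can proceed. She should identify each bouton type with HRP and score its Basigin against the no-primary background at matching settings.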